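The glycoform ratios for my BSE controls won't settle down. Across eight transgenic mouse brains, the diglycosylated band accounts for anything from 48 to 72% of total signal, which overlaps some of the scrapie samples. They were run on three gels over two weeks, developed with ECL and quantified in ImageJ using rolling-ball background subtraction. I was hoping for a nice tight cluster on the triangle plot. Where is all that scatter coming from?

Most likely from ECL saturation and exposure differences between gels. The strong diglycosylated band saturates first, pulling its share down, so I'd suspect your 48% values.

Check whether the low ratios track with gel or band intensity. Then run all eight on one gel, with a twofold dilution series of one sample, and quantify unsaturated camera images within the linear range.

Rolling-ball subtraction is next, because a small radius eats into broad bands. Reanalyse your existing images with a straight baseline under each lane profile and consistent band boundaries.

If particular brains remain outliers, repeat their proteinase K digestion with matched tissue input. If everything stays noisy, try fluorescent detection.

Average three runs with a shared reference, and expect some scrapie overlap anyway, so use band size and 12B2 binding too.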